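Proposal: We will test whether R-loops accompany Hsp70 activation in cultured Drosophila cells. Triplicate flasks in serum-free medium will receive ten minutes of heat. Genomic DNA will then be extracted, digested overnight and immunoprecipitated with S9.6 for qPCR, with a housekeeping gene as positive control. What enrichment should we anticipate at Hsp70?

Review: You will count only structures that outlast the preparation. Treatments meant to open up a sample also dislodge loosely held material, which then seems never to have been there. In leaf cells, the actin-organising complex ARP2/3 can wash away during antibody staining unless an extra crosslinker secures it, probably because ordinary fixation holds it poorly.

Your vulnerable component is the freshly paired RNA, so you might see no enrichment even if R-loops form. In yeast, this assay can miss a heat-induced gene while its positive control works, probably because those hybrids come apart during extraction. Whether flies behave likewise needs checking.

Please add crosslinked immunoprecipitation of FLAG-tagged RNase H1, which recognises hybrids inside cells. Begin with 1% formaldehyde for ten minutes, at culture temperature and before harvesting. Require Hsp70 signal to rise with heat, above both intergenic DNA and heated empty-vector cells. If it does while S9.6 shows nothing, do not report the gene as free of R-loops.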